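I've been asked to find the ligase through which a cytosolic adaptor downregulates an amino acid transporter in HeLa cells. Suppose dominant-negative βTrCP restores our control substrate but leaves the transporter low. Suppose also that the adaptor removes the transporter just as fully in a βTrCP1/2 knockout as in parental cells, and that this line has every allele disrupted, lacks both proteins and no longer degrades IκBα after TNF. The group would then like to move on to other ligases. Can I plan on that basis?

A flat result with this construct can come about in two ways. βTrCP without its F-box still binds substrates but cannot join the rest of the ligase, so it is expected to shield them. A target that stays low is either being removed without βTrCP or is a real target that the construct fails to protect. The second happens with HIV-1 Vpu, where the construct restores CD4 yet misses another effect that needs βTrCP. If the construct were all I had, even with a good control, I would try MLN4924 and dominant-negative Cullin1. Rescue by either would send me on to a double knockout with separate add-backs.

But my case already includes the double knockout, so I only need to ask whether that line can be trusted.

Could one paralog be covering for the other? No, since both are gone. Could leftover βTrCP2 be doing the work? It can be hard to eliminate, but here every allele is disrupted and the protein is absent. Is the activity really lost? IκBα survives TNF, so it is. Is there a partial effect to explain? No, the transporter falls as far as it does in parental cells.

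The adaptor therefore does its whole job in cells with no βTrCP. That conclusion would stand if we never ran the dominant negative at all. Adding the paralogs back would tell me nothing useful, as there is no lost effect to restore.

My plan is to record the knockout as the basis for saying that βTrCP is not required, then pull down the adaptor and look for associated ligases by mass spectrometry. I'll deplete each candidate, measure the transporter with and without the adaptor, and confirm any hit by re-expressing it. I'll tell the group that we can move on, and start with the pulldown.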